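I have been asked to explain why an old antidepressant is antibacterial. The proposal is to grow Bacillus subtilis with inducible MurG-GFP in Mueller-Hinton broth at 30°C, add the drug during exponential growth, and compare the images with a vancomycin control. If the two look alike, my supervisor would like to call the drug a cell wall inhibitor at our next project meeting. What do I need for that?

A resemblance won't be enough. Vancomycin makes large MurG foci, but so does valinomycin, a depolarizing ionophore that leaves wall synthesis running. Valinomycin also clusters the fluid membrane domains where MurG lives. If MurG simply travels with them, as seems likely, a drug could move it without touching the wall pathway.

What I need most is a GFP-MreB strain. I'll treat at an OD600 of 0.3 with enough drug to reduce growth by 50–70% without lysis. At 10 and 30 minutes, I'll take two frames 30 seconds apart and overlay them. Moving patches will shift, while stalled ones will coincide. I must ignore clumped or detached MreB, which ionophores can produce.

Vancomycin at 0.5 µg/mL will be my stalled reference. Valinomycin at 10 µg/mL will be my moving one, in 300 mM KCl with its own untreated control. For depolarization I'll pair GFP-MinD with 1 µM DiSC3(5) in 1% DMSO, since MinD alone can mislead.

I'll present the antidepressant as a wall inhibitor only if membrane-bound MreB stops.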